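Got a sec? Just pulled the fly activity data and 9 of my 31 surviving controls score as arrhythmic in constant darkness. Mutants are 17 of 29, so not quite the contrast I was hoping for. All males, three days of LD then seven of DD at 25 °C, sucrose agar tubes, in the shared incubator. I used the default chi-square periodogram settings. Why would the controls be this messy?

My first suspect is the scoring, since 29% is high for healthy controls, and seven days gives the periodogram limited power. Look at those nine actograms. If you can see rhythms, reanalyze both genotypes identically with 30 minute bins, an 18 to 30 hour window and the first DD day excluded.

If activity fades late, suspect drying food or ailing flies. Repeat with males aged two to five days, fresh, well sealed food and ten DD days.

If flies are disrupted simultaneously, suspect door openings or temperature swings. Use a ventilated, lightproof box with a light and temperature logger.

If they are active but patternless throughout, suspect genetic background and run a known rhythmic strain alongside. Compare rhythm power too, which may separate your genotypes better than a cutoff.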